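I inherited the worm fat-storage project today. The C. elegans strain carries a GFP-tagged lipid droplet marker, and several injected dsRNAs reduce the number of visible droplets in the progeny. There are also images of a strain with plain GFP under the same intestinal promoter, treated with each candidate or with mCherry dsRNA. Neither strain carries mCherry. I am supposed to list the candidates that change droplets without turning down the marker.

My first instinct is to keep whatever looks like mCherry. But what tells me that those worms are normally bright? A fragment of that dsRNA could silence some worm gene that supports expression. I would then be approving candidates that fade the marker just as much. I know of only qualitative evidence, from fly cells, so I need a measurement here.

I'll search both mCherry strands for 19-nucleotide matches to worm transcripts and look through the folders for uninjected animals. My priority, though, is to image progeny of untreated, mCherry-injected and unrelated-control-injected worms together, at the same age and exposure. I'll record intensity, since a faded worm still counts as green, and repeat independently to put intervals on the ratios to untreated.

If both ratios sit near one, my baseline stands. If they sink together, I'll suspect the treatment and stay with dose-matched controls. If only mCherry sinks, I'll provisionally multiply each candidate's ratio by mCherry's, then retest survivors in both strains against the clean control.

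For now, my list gets the heading "Similar to mCherry dsRNA, which is not yet validated."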